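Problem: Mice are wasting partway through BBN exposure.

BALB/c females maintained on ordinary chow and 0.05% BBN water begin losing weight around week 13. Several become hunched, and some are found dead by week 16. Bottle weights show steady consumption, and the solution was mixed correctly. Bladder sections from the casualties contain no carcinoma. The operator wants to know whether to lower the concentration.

Likeliest cause: The mice have invasive urothelial carcinoma in a renal pelvis or ureter. In this strain and sex, it affects roughly 85–90% of evaluable animals by weeks 17–20, and earlier deaths are common. Most bladders remain free of cancer, so the illness is easily mistaken for toxicity.

Action: Establish the diagnosis before altering the dose.

1. Euthanize animals that meet humane criteria, and bring the endpoint forward to about week 17.
2. Remove the kidneys, full-length ureters and bladder from every animal, carcasses included.
3. Section the pelves and ureters on both sides, however healthy they appear, since tumors are often one-sided.
4. Compare them with tissue from untreated mice. The opposite kidney has also sustained DNA damage.
5. Record the feed and leave it unchanged, as diet can alter where tumors arise.

Confirmation: Invasion on histology, together with normal drinking, supports the diagnosis. If declining mice lack these tumors, investigate other causes. The link to death is inferred from limited evidence, and obstruction and renal failure remain unproven mechanisms.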